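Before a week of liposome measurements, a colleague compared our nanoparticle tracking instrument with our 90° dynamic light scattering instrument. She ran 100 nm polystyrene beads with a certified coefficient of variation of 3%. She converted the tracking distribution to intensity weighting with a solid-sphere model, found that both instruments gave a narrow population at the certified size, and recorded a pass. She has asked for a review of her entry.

The pass is justified. Conversion misleads with broad vesicle populations, where thin-shell weighting can suppress the tails and create an appearance of uniformity. Those samples call for comparing the number-weighted relative variance with the polydispersity index. Her sample, however, consists of solid beads with a certified relative variance of 0.03², or 0.0009, so there are no broad tails to hide. Multiplying each bin by its sphere scattering intensity and renormalising barely moves such a distribution. Her comparison with the certificate stands, and the entry can be signed as written.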